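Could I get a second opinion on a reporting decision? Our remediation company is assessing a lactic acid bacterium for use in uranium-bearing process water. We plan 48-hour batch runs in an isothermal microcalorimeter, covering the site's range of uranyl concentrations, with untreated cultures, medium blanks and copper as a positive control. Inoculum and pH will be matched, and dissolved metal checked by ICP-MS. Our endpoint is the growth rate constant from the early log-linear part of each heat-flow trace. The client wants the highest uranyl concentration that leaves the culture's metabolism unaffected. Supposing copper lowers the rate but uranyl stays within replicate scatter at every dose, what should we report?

The copper response would show that the assay can detect slower early growth. Matched inocula and medium blanks remove obvious confounders, and ICP-MS should reveal whether uranium simply precipitated out. Provided the scatter is reasonably tight, I would believe the null result for that rate constant.

But the client is asking about metabolism, and the early slope describes a short period when the cells are sparse and have barely changed their medium. Lactic acid bacteria go on to produce a great deal of acid, so matching the starting pH doesn't hold it fixed. As pH falls and lactate accumulates, uranyl can shift out of carbonate or other complexes into forms with different availability, even while total dissolved uranium stays constant. Binding to cells and uptake also develop over time. Uranyl could therefore leave the first doublings untouched yet alter how long growth continues or how much substrate is fermented. Copper needn't act on the same schedule, so it can't exclude this.

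The rate constant is also insensitive to scale. A culture releasing less heat per cell while doubling at the same pace gives the same logarithmic slope. I can't say that uranyl will have either effect, but the risk is substantial enough that I wouldn't call the top dose metabolically harmless on this endpoint.

Fortunately, you will already have the full 48-hour traces. Compare peak heat flow, time to peak and total heat against untreated cultures at each dose, using an acceptable margin agreed beforehand.

From the slopes alone, report that no effect on early exponential growth rate was detected up to the highest measured dissolved concentration, with a confidence interval, and that a metabolic no-effect level is not yet established. Give the client that level as the highest dose at and below which the whole-trace measures also stay within the margin, for this medium and duration.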